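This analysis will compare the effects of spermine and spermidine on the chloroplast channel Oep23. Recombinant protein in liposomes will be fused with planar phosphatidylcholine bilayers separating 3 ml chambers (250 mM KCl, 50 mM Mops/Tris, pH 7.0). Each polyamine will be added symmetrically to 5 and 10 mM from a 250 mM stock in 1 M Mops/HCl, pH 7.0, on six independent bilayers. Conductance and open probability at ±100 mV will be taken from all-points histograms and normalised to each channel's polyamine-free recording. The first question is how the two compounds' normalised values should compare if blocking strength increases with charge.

At pH 7.0, spermine carries about four positive charges and spermidine about three. Free polyamines are alkaline, but these stocks are already neutralised and enter a buffered bath, so pH should barely move. The largest addition, roughly 120 µl, dilutes the KCl by only 4% for both compounds. The polyamines and their counterions may raise bulk conductivity modestly, but that would tend to increase current and so would not imitate block. If blocking strength increases with charge, spermine should therefore give lower normalised values than spermidine at matched concentration and voltage, in conductance for fast block or open probability for resolved closures, with both compounds inhibiting more at 10 mM unless already saturating.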